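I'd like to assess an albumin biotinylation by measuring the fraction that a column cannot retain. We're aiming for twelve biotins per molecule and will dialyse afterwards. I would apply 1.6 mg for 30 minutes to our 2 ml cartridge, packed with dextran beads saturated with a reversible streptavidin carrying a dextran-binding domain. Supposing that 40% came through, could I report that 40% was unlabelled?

Your assay treats failure to bind as a property of the sample, which assumes that vacant sites remain. Any fixed bed rejects good material once it is full, and this can come surprisingly early with well-oriented binders, probably because their anchors take up space on the support.

The dextran-binding fusion levels off at about 5 nmol of tetramer per ml. With 1.5 albumins on each, your cartridge holds about 1 mg. Even perfectly labelled protein would therefore give nearly 40% flow-through, and you would blame a reaction that had worked.

For a cartridge of fixed size, compare resins by ligand density times targets bound per ligand. The same streptavidin, amine-coupled to agarose at 1 mg/ml, manages just one albumin per tetramer but supplies around 15 nmol/ml. That doubles the capacity, to nearly 2 mg in your cartridge. Use that resin, establish its limit by overloading with a known, heavily biotinylated albumin, and stay below 80% of it. Then pass the assay's flow-through over fresh resin. Protein that merely overflowed should bind this time, while unlabelled protein should pass again.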